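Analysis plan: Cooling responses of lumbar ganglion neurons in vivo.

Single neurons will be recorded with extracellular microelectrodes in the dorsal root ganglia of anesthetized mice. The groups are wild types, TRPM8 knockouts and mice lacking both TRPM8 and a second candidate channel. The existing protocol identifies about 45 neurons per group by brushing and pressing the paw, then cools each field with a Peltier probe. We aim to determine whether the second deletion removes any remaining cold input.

A direct comparison of these neurons could wrongly make the mutants look equivalent and nearly insensitive. As in isolated skin, 45 units can omit a strongly responsive class of up to roughly 7% (3/n), mechanosensitive or otherwise.

We will therefore collect a second sample in all three groups. With the paw surface held at 33–35°C for both searches, we will pass ice close to the skin, without contact, at every recording site. Neurons that fire promptly will be isolated, rewarmed, cooled to about 7°C over 60 seconds and tested with von Frey hairs. We will log every site, starting with 100 per group. Yield in this preparation is uncertain, so we will check it in wild types first.

Responder prevalence will use only mechanically identified neurons. Ice incidence will be positive sites divided by sites examined. Spike count, peak rate, threshold and the fraction of spikes near the temperature plateau will be shown by genotype and search route.

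We will describe a class as depleted only after comparable searching, and assign it to the candidate channel only with pharmacological support.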